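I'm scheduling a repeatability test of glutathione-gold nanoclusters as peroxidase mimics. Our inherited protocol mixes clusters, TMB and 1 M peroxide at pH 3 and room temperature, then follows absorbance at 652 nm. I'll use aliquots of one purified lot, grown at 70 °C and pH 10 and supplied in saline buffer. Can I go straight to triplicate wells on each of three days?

With a handed-down protocol, it's sensible to ask whether its conditions suit your purpose, since replication faithfully repeats any built-in handicap. The acid might catch a reader's eye, because these clusters are about 30 times less active when synthesised at pH 2 than at pH 10.

That penalty requires the clusters to form in acid, though, and your protocol has no growth step. Yours have already formed in base, and meet acid only during the readout, where it favours activity.

So book your three days and keep pH 3. Subtract the usual cluster-free blank from each initial slope, and report variation within and between days separately.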